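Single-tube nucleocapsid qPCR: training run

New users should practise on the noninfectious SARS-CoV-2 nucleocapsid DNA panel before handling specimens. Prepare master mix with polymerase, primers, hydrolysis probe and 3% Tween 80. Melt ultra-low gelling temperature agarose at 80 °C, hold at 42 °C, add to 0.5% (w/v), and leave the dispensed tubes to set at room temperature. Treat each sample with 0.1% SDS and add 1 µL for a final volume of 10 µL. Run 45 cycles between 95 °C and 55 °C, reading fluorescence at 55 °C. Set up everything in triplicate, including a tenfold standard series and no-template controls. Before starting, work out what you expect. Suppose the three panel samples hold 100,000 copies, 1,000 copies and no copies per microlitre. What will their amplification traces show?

Let's follow what goes into the tube. The panel is DNA, so we need no reverse transcription, and 1 µL delivers nominally 100,000, 1,000 or zero copies.

Our first concern is SDS, which inhibits polymerase. Adding 1 µL of 0.1% to a final 10 µL leaves 0.01%, or about 0.35 mM, which could be troublesome alone. However, 3% Tween 80 is roughly 23 mM, so we have around a sixtyfold molar excess of nonionic detergent taking the SDS into mixed micelles. Inhibition would require much of the SDS to stay free, which is unlikely with that excess.

Next we ask whether the set agarose could obstruct the reaction or its reading. Ultra-low gelling agarose melts during the first heating to 95 °C and only sets again around room temperature or below. Our cycle never drops under 55 °C, so the mixture stays liquid throughout amplification and reading. At 0.5%, it might slightly change the background fluorescence, but baseline subtraction handles that, and it should not conceal probe cleavage.

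Now we can work out the spacing. A hundredfold difference takes about 6.6 doublings, or roughly 7.2 cycles at 90% efficiency. Even 1,000 copies is far above the range where sampling causes dropouts, and 45 cycles leaves plenty of time.

We therefore expect two clear sigmoidal traces and one flat one. The 100,000-copy sample should cross threshold at roughly cycle 20 to 23, and the 1,000-copy sample about 6.6 to 7 cycles later, at roughly 27 to 30, with the absolute values depending on the instrument and threshold. The zero-copy sample and no-template controls should stay at baseline through all 45 cycles, while the tenfold standards should fall about 3.3 cycles apart.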